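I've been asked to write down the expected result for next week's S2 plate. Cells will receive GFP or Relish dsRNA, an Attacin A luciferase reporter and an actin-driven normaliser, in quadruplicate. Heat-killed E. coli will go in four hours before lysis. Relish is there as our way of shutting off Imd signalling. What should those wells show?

I'm equating the loss of one protein with the loss of one pathway. If the protein also works for a second pathway that drives my readout, I'll overrate the first. Relish can cause exactly that confusion when Spätzle drives a Drosomycin reporter: this Toll response can require it, along with Dorsal, without upstream Imd signalling. Accounts differ, so in that assay I'd check it against Imd or Kenny knockdown.

Is another pathway driving my readout, though? Attacin A after four hours of E. coli is the standard Imd response, and Relish is its established transcription factor. I'm asking the knockdown to block its own pathway, with no Toll response that it has to spare.

I'll predict strong induction with GFP dsRNA and much less with Relish dsRNA, and run the plate as written.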